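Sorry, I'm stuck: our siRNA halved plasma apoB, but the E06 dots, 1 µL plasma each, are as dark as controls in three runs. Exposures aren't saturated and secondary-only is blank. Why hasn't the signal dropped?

My best bet is that much of your E06 signal isn't on apoB. E06 recognizes oxidized phosphocholine lipids on any carrier, so halving apoB needn't change a whole-plasma dot much. I'd consider these causes in order:

1. Other carriers dominate. Plasminogen and HDL both carry oxidized phospholipid, and HDL is the main lipoprotein in wild-type mice. Measure the apoB-associated portion by capturing with an antibody against your species' apoB and detecting with biotinylated E06.

2. The membrane is overloaded. One microliter of plasma contains about 60 µg of protein, far more than a small dot can bind, so the signal can plateau even with an unsaturated exposure. Dilute until it tracks the amount loaded.

3. The remaining particles carry more oxidized phospholipid each. Lowering secretion doesn't stop oxidation, and half as many particles, each twice as oxidized, would give the same dot. To see whether this happens with your siRNA, compare isolated apoB lipoproteins at equal apoB. If it does, lowering oxLDL may require reducing oxidation too. If your model has Lp(a), measure that too, since it is a major carrier and may not fall in step.

4. Oxidation after collection is masking the difference. Use fresh EDTA plasma with about 20 µM BHT, store single-use aliquots at −80°C, and block as soon as the dots dry.

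Start with twofold dilutions of pooled control and siRNA plasma, from 1:10 to 1:1280, on one membrane. If the groups separate on dilution, it was overloading. This also shows whether your blot can resolve a twofold change at all.

If the curves fall together, separate the apoB lipoproteins by FPLC or ultracentrifugation and blot them beside the remainder, loading equal plasma equivalents, since matching protein would hide a drop in particle number. A strong, unchanged remainder points to other carriers. Unchanged signal in the apoB fraction points to more per particle, provided it holds in fresh, protected plasma.

If the dots stay ambiguous, use the capture ELISA or LC-MS for POVPC and PGPC. With saturating capture, the ELISA reports signal per particle, so report plasma apoB alongside it and multiply the two to estimate oxLDL per mL.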